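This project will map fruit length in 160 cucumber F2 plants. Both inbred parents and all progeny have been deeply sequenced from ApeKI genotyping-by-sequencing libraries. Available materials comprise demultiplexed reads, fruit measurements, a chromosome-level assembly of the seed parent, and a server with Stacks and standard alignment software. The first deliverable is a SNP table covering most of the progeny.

We will align reads to the parental assembly with Bowtie 2, call SNPs with GATK, and filter on depth and missingness as usual.

Without a genome, loci must be matched between plants by sequence, where cstacks can silently discard shared tags, especially deep ones. That would justify reclustering pooled, plant-labelled consensuses with `ustacks -m 1`, filtering by presence, and collapsing tags at least 98% identical so that alleles share a reference. Here, the assembly already gives both alleles the same coordinates in every plant, so no tag catalogue needs building.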